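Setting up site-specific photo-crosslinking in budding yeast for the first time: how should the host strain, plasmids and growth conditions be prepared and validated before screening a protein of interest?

I'd use p-benzoylphenylalanine (Bpa) with the engineered E. coli tyrosyl synthetase and amber tRNA pair, and reproduce a published crosslink before screening.

- Choose a strain with suitable markers and no amber suppressor, preferably [psi-]. BY4741 needs a trp1 derivative for TRP1 plasmids.
- Put the synthetase and tRNA on one plasmid and your C-terminally tagged gene on another, ending in TAA. A 2-micron vector helps yield, while CEN is better if overexpression perturbs function. Sequence both plasmids and confirm that the tagged wild type complements.
- If you use a LEU2 vector, check upstream of the marker for a leucine tRNA gene, often unannotated. In pESC-LEU it can greatly reduce Bpa incorporation, so delete its HpaI to SfoI segment before making mutants, or choose another marker. Its effect in other vectors is uncertain.
- Grow fresh transformants at 30°C in double dropout with 1 mM Bpa, harvesting near OD 1. Make a 100 mM stock in 1 M NaOH, add it with stirring, restore the medium's pH and protect it from light.
- Blot wild type and an amber mutant grown with and without Bpa. Full-length mutant should depend on Bpa, and 5 to 20% of wild type is workable. Repeat this whenever you change vectors.
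- Irradiate 10 to 20 OD units in a shallow, uncovered layer on ice at 365 nm for 5, 15, 30 and 60 minutes. Include no-UV and irradiated wild-type controls.

Then screen about ten surface positions, confirming partners by tagging them or using specific antibodies. If Bpa's bulk disrupts binding, try the smaller azidophenylalanine with its own synthetase.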